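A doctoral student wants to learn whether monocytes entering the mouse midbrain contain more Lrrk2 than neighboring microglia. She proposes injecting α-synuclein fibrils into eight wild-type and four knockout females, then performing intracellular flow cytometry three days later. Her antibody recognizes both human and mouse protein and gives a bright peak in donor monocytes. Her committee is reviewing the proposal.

Why might her genotypes look identical?

Native Lrrk2 may be too scarce to resolve, even with other clones. In culture, human macrophages contain about five times the mouse amount.

What should she order?

She needs knockouts plus BAC transgenics overexpressing wild-type mouse Lrrk2 from its own promoter (JAX 012466), which gives human-like macrophage levels. The evidence is modest, so a few nontransgenic littermates should test endogenous detection.

What should she report?

For each population, she should give transgenic minus knockout median fluorescence from parallel samples, stating that it reflects overexpression.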